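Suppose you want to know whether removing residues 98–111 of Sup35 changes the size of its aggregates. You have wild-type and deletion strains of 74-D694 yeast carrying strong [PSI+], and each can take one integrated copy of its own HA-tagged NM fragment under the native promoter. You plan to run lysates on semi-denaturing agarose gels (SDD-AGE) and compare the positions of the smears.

Start from what makes a smear. Its position reflects the SDS-resistant polymers that the cell built from all available subunits. NM-HA joins those polymers, so tagged strains give you a different comparison:

Observed shift = tracer-free shift + (tracer effect in mutant − tracer effect in wild type).

The obvious design assumes that the bracket is zero. For this deletion, it cancels the first term. The mutant's aggregates are slightly larger, but one matching copy of NM-HA erases the difference. Extra chaperone binding to the fragment might be responsible, although a direct effect on the polymers is also possible.

Whichever applies, omitting the tracer removes the bracket. Run the untagged strains side by side at matched Sup35 levels, detect with anti-Sup35, and repeat with independent cultures.

If you need an epitope, integrate each strain's own full-length allele with three HA epitopes between the M and C domains. This preserves the shift, but it is still an extra copy, so confirm that it reproduces your untagged result. Take your size conclusion from the untagged pair.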